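A yeast mutant that gains little volume before committing to division is easily mistaken for one lacking a brake on division. However, gain depends on growth rate as well as waiting time, so a slow grower gains less on a normal schedule. Timing cells of equal birth size separates the two.

Among Arabidopsis families infected with Verticillium fungus, the least stunted look resistant but can be the most colonised. Development speed probably connects the traits, since fast families tend both to keep their height and to harbour more fungus.

In each case, groups are ranked on a measure that also follows a background trait.

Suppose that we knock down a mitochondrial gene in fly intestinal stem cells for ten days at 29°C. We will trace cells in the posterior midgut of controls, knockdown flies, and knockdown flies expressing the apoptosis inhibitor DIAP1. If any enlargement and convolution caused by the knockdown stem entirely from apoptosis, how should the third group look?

Ask what else could separate these groups on an outline score.

| Case | Measure | Intended meaning | Background trait |
|---|---|---|---|
| Yeast | Volume gain | Division control | Growth rate |
| Plants | Retained height | Resistance | Development speed |
| Stem cells | Convolution | Knockdown damage | Area |

The table cannot supply the direction, which comes from two observations. DIAP1 can make these cells larger without any knockdown, by an unknown route, and convolution increases with area in all genotypes. The third group may thus still look abnormal, falsely suggesting an effect independent of apoptosis.

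Add a fourth, age-matched group with DIAP1 alone. Only enlargement exceeding that group's supports an independent effect on size, and equal enlargement is inconclusive. Then compare shape within a shared area range, using each gut's median. If apoptosis is responsible and is effectively blocked, protected knockdown cells should resemble DIAP1-only cells of the same size.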